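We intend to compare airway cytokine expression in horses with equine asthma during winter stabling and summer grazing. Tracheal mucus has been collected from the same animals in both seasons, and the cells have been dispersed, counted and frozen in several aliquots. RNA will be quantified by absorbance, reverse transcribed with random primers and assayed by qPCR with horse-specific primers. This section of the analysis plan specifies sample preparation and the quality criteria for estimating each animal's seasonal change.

Tracheal mucus carries bacteria, so we will disrupt them before the DNA removal step. A protocol meant for cultured cells probably leaves tough bacteria intact, and a column cannot capture DNA that is still enclosed. Horse-specific primers do not solve this, because the DNA inflates absorbance, lowers the true RNA input and may compete during reverse transcription. If bacterial load changes with housing, that error will differ between seasons. We will not rely on DNase, since short digestion is insufficient and prolonged or repeated digestion harms RNA.

Each aliquot will contain about one million cells and receive 350–600 µL of Buffer RLT Plus, with allowance for liquid held by the beads. It will be vortexed for 5 minutes with mixed 0.5 and 1.0 mm ceramic beads, then centrifuged at 12,000 × g for 1 minute. The supernatant will go onto the RNeasy Plus Mini gDNA eliminator column, and RNA will be purified from the flow-through without DNase. If the material is degraded, we will consider the kit's total RNA variant to retain fragments below 200 nucleotides.

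Both the small beads and the column are required. Glass beads of 3 mm leave some DNA, and bead treatment followed by TRIzol can still require repeated digestion.

This approach rests on limited experience with human sputum and needs validation in horses. We will first test the polymerase without template, since some enzymes contain bacterial DNA. Split samples from both seasons will then be extracted with and without beads and tested by endpoint PCR with universal bacterial primers, omitting reverse transcription. Acceptance requires no band after bead treatment.

Residual bacterial RNA makes integrity numbers misleading. We will instead amplify approximately 75 and 400 bp of one equine housekeeping transcript at comparable efficiencies and calculate ΔCt = Ct(long) − Ct(short). Larger values indicate more degradation and will be reviewed before paired seasonal changes are estimated.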